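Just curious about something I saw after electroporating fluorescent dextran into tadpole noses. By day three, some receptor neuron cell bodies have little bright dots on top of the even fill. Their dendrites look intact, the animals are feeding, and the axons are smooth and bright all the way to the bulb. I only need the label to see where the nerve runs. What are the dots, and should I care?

They are most likely lysosomes and related vesicles that have collected some of the dextran, and for tracing the nerve you needn't care. Cells gradually sweep cytoplasm into these compartments by autophagy, and dextran taken up by endocytosis ends up there too. It is poorly digested, so it accumulates as bright dots over a few days.

An even fill, intact dendrites and smooth axons all point to healthy neurons. Dying ones tend to round up, and their axons bead and fragment. You may eventually see a few of those anyway, since olfactory receptor neurons turn over naturally.

Carry on as you are, and set your exposure on the axons, even if that saturates the dots.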